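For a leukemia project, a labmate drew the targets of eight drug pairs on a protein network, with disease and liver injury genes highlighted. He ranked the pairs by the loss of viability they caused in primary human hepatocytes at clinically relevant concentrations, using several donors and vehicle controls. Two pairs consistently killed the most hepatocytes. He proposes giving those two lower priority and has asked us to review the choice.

The ranking comes from measured hepatocyte death, and the network is only an illustration. Had he ranked by distance to toxicity genes, there would be reason to object, because synergistic pairs without warnings tend to lie nearer both toxicity and disease genes than antagonistic, flagged pairs. Propagation followed by enrichment would then discriminate better, except for cardiotoxicity and neurotoxicity.

No distance enters this decision, so he should proceed. He can report viability relative to vehicle, show the variation between donors, and move the two pairs down the list.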